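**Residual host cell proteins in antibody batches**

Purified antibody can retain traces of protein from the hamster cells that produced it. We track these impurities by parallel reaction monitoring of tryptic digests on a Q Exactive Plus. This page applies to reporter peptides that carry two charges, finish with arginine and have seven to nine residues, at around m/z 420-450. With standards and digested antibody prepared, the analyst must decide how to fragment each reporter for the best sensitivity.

1. Build the energy series upward from the instrument's floor, using direct collision energy (CE) values of 10, 12, 14 and onward until signal is clearly falling. One of the first two usually wins. The familiar normalized setting of 27 equals roughly CE 21 for these reporters, so a search in its neighborhood would compare only excessive energies.

2. Chart about ten major fragments per reporter, along with their sum, because individual ions can favor different settings.

3. Keep a result of 10 even when the curve has no rising side. Short peptides seem to need very little energy to cleave, and the summit may be out of reach. Label the value as limited by the instrument.

4. Examine standards spiked into digested antibody, whose abundant peptides can contaminate fragment traces. Quantify on a clean ion at its own best CE, and preserve enough qualifier intensity to confirm identity by ratios.

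5. Finish with triplicate runs at the selected CE and at normalized 27. The 10-12 guideline has a narrow evidence base, so each reporter needs its own confirmation.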